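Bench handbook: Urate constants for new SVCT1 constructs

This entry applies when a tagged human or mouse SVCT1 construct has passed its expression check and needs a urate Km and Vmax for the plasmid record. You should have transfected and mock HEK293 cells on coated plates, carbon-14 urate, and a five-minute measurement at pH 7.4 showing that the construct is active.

SVCT1's urate Km is in the millimolar range, beyond what neutral buffer readily dissolves. Use pH 10, where five-minute uptake should be essentially undiminished. Do not apply a dianion or stress discount, which can underestimate activity more than twofold.

1. Match sodium between Krebs–Ringer buffers at pH 7.4 and pH 10 (20 mM CAPS), because transport depends on sodium.
2. Check linearity and cell integrity, because tolerance of longer exposures is not established.
3. Compare 10 µM urate in both buffers, because the evidence for equality is sparse.
4. Calculate clearance as (cell counts/mg/min)/(medium counts/µL), subtracting mock separately at each pH, because background may change.
5. Continue only if the ratio and its confidence interval lie near one. Otherwise, record neutral clearance over the soluble range.
6. Test up to 1.5 mM at pH 10, multiply clearance by S, and fit v = Vmax × S/(Km + S). Flag any Km near that ceiling, because it is poorly constrained.
7. Record the constants as alkaline values, because both could shift while tracer uptake stays constant.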